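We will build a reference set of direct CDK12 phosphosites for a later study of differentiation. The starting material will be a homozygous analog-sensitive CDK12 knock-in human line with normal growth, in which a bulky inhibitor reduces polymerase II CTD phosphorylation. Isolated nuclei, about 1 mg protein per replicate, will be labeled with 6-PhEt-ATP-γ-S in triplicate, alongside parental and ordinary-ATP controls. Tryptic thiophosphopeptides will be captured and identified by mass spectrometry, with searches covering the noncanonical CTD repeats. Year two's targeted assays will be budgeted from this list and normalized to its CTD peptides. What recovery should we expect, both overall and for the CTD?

What would I expect at first sight? The cells grow normally, and the bulky inhibitor lowers CTD phosphorylation. That suggests a working kinase and a substantial substrate list, with the CTD near the top.

Could the list instead be short and lack the CTD? Inhibitor binding shows that the pocket is open. It does not show efficient transfer from this analog. Thiophosphate transfer is usually slow, and residual ATP competes. Capture adds losses, since cysteine-containing peptides stay on the resin in the usual chemistry. One milligram leaves little margin for a scarce kinase. The controls will expose background, but they cannot add signal.

Would the many repeats rescue the CTD? Only partly. The consensus heptads lack lysine and arginine, so trypsin leaves them in a huge fragment. The distal repeats contain lysines and give usable peptides, and your search covers them. So digestion does not rule out detection. But will those repeats be labeled? CDK12 acts on elongating polymerase and prefers a previously phosphorylated CTD. In isolated nuclei without a full nucleotide supply, elongation stops, and nearby sites may already be occupied. Any new label is then split among positional isomers and multiply phosphorylated forms, which are hard to identify.

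Which account fits better? I favor sparse recovery, with moderate confidence. Your evidence comes from inhibition and tests none of these labeling steps. I would expect a handful to a few dozen reproducible sites, though that range is rough. I would expect CTD peptides to be sporadic or absent, which would not argue against the CTD being a substrate.

I would therefore run one full-scale pilot through mass spectrometry before fixing the budget. I would also normalize year two to spiked heavy peptides and each substrate's protein abundance, so that nothing depends on recovering the CTD.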